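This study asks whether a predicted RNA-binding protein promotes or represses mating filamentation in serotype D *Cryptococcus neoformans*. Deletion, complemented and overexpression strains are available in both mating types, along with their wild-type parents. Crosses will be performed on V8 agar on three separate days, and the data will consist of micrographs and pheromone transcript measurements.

**Primary outcomes.** Direction will be assigned from onset time and interior filaments per microcolony. Late spot fringes will be recorded only descriptively, because repressor loss can produce filaments by about 8 hours and nevertheless leave a weaker fringe.

**Procedure.** A pilot will identify a dilution that separates cells while permitting wild-type filamentation. Equal partner mixtures, matched for cell number, will be spread by tilting across thin V8 films on slides and held humid at 26°C with identical lighting. Interior fields of comparable density will be imaged at 100–200× at 8–9, 18 and 44 hours. The first session will move earlier if wild type is already filamenting appreciably. Each parent will also be spread alone to detect filamentation without a partner.

**Decision rule.** Earlier, more abundant interior filaments in the deletion will indicate repression, regardless of fringe. Delayed, scarcer filaments will support promotion. A thin fringe alone will leave direction unresolved.

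**Verification.** Because findings are inconsistent across laboratories, we will check for an opposite overexpression phenotype and concordant pheromone transcripts at 0, 3, 6, 9, 12 and 24 hours.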